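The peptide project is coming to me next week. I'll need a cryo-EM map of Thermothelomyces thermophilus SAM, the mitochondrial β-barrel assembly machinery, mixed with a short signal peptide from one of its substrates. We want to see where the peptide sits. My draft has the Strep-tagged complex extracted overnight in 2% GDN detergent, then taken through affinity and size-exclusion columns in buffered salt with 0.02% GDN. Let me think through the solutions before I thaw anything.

My draft risks giving me the wrong particle. This species' SAM pairs artificially in plain detergent buffers, and I don't want to interpret peptide binding in an assembly of my own making. With 200 mM arginine present early, GDN preparations of it contain more single complexes and fewer dimers.

So arginine goes into the 17.5-hour extraction, the resin wash and the elution, all at 4 °C. I'll bring each buffer to pH 8.0 after adding it. I can leave it out for size exclusion, then concentrate to about 5–6 mg/mL.

I shouldn't assume every pair is gone. I'll estimate what remains by blue-native PAGE, where complexes migrate intact, and account for all subunits by SDS-PAGE. If dimers creep back after the last column, I'll see whether retaining arginine there helps.

Suppose my supervisor asks, "Do we actually know why that works?"

I'd answer that the mechanism is unsettled. Arginine could be weakening contacts between complexes, or acting through ionic strength or pH. The shift occurs regardless, so I'll use it and add peptide once intact single complexes dominate.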